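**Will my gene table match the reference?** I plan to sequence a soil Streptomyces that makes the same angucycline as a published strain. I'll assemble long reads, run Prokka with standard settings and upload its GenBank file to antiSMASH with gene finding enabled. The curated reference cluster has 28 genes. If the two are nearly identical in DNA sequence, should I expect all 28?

**Best answer:** Quite possibly, but you will be counting only what an earlier program agreed to admit. Fixed admission rules lose real cases that turn up in unexpected places. Biochemists risk this when they score RNA binding only at a protein's expected position on a gel: a minor form, slower for unknown reasons, can carry all the signal.

Your equivalent would be a gene sharing its stretch of DNA with a predicted RNA. You could get 27 and announce a loss that never occurred. How often this happens is unknown.

Prokka predicts RNAs first and normally throws out coding sequences overlapping them, even when the RNA is an unconvincing tRNA on the opposite strand. Enabling gene finding won't help, because antiSMASH skips that step on annotated records. Upload the unannotated FASTA, let Prodigal call the genes, and treat the reference DNA the same way. Check anything still missing with tblastn, especially where a gene-sized gap holds only a tRNA.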